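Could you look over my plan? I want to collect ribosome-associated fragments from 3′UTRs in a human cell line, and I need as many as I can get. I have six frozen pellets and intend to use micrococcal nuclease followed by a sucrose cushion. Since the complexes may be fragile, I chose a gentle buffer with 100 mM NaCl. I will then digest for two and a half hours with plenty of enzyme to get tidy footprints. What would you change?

Raise the salt and ease the digestion together. Start with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units of nuclease for 40–60 minutes at room temperature. These fragments withstand salt but are readily digested away, so both your low-salt buffer and your long incubation should cost you signal. Findings differ between laboratories, so spend one pellet checking. Split its lysate between 100 and 350 mM, try several enzyme doses in each, and keep the condition with intact monosomes and the highest ratio of 3′UTR reads to all mRNA reads.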